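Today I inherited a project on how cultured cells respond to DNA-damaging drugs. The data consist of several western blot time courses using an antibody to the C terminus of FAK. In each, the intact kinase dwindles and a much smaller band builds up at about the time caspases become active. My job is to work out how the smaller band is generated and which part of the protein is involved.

One band rising as another falls does not show that one becomes the other. Damaged cells can transcribe FRNK, FAK's roughly 40 kDa C-terminal counterpart, from its own promoter while disposing of FAK separately. Caspase activity fits either explanation. I will therefore first stress cells that cannot make full-length FAK, making sure that their allele preserves the internal transcription unit. If my band turns up anyway, it cannot be a piece of FAK. Site mutants can wait until I know that the parent is required.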